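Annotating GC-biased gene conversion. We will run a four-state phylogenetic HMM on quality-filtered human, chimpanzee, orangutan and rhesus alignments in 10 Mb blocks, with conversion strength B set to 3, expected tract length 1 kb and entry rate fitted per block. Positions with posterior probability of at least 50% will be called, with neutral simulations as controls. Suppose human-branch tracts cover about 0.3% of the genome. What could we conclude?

We could conclude that about 0.3% of the genome is called as candidate human-branch conversion tracts at B = 3, provided the neutral simulations yield far fewer calls. We could not take that as the fraction actually affected by GC-biased conversion.

The assumed strength sets what the model looks for. Human-branch substitutions number only roughly six per kilobase, so each call rests on few changes, and the assumptions carry considerable weight. A higher B demands a sharper excess of AT-to-GC substitutions, generally favouring fewer, shorter tracts. A lower B admits longer, weakly biased stretches. Coverage could plausibly shift severalfold, and fitting the entry rate does not remove that dependence. Neutral simulations measure false positives but cannot reveal how much weak or short-lived conversion is missed.

The strongest tracts will probably persist across settings and remain useful annotations. Repeat the analysis with B of 2, 5 and 10, report coverage and overlap, and estimate sensitivity from simulations containing tracts of known strength.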